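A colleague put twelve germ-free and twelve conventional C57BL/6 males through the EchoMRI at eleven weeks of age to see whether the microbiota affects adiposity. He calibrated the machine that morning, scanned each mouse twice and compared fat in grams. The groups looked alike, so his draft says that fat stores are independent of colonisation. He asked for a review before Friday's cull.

Make Friday's dissected fat weights the main result. One person should remove the caeca, and another, blind to group and caecal size, should weigh interscapular brown, inguinal white and visceral white depots cut to consistent boundaries. Compare those in grams.

The draft's claim is unsupported because EchoMRI can register an oversized germ-free caecum as fat, by amounts that differ widely between mice. Similar readings may therefore hide leaner germ-free animals. Subtracting caecal weight from body weight repairs nothing in the scan, and rescanning after removal can artificially lift conventional values.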